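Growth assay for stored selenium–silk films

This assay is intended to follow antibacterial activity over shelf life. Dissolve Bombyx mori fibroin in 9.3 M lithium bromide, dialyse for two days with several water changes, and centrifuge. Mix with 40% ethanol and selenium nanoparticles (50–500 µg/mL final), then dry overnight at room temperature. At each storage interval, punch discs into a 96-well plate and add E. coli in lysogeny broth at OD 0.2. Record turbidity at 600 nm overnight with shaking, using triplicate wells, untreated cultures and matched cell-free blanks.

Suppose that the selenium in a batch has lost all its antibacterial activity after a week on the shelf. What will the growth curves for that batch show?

Let's draw three wells: bacteria with a disc, bacteria alone, and a disc in sterile broth. With the selenium inactive, we need to ask what else separates the first from the second, and whether subtracting the third deals with it.

There is no selenium-free film, so any inhibition by the carrier would be credited to selenium. Could leftover lithium bromide do that? We start at 9.3 M, but several water changes over two days should bring it to roughly millimolar levels or below, and the broth dilutes whatever the disc carries. Slowing E. coli takes something like a hundred millimolar or more. Ethanol would need to reach a few percent in the well, and a thin film dried overnight and stored for a week retains far too little. Fibroin itself is not appreciably antibacterial, so it is unlikely to hold back an inoculum as dense as OD 0.2.

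Next we have the optics. The disc and its nanoparticles absorb and scatter at 600 nm whether or not the selenium is active, but the matched blank contains the same material. Would that cancellation fail if bacteria changed the disc? They would have to break it up or coat it heavily. Ethanol promotes insoluble beta-sheet fibroin, which E. coli should not appreciably digest overnight, and attached cells should be a small share of a shaken culture. A shifting disc may add noise or an offset, but that is unlikely to resemble sustained inhibition.

So we expect the blank-corrected curves to look essentially like the untreated ones, rising promptly from OD 0.2 at a similar rate to a similar plateau. Raw readings may sit higher at greater selenium loadings, but there should be no dose-dependent suppression of growth. The assay will correctly show that the batch has lost its activity.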